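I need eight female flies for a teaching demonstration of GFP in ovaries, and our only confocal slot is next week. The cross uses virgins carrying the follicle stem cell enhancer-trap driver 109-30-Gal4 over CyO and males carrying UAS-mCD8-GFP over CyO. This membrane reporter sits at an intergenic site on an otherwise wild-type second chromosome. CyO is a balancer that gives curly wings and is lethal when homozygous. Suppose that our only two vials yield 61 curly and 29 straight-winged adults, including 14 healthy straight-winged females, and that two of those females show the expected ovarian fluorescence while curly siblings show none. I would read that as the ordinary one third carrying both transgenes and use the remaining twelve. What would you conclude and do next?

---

Start with what the cross should give. Each parent passes on either its transgene chromosome or CyO, so a quarter of the zygotes get both transgenes, half get one transgene and CyO, and a quarter get two balancers and die. Among survivors, that is two curly for every straight. From 90 adults we expect 60 and 30, and you have 61 and 29. Fourteen females among 29 is just as ordinary.

Could straight wings be misleading? Curly can be weakly expressed, particularly in cool cultures, so a balancer fly occasionally passes as straight. But substantial misclassification should swell the straight class, and there is no excess. Both females you checked also fluoresced, which requires driver and reporter together. Nonvirgin mothers could likewise contribute straight offspring lacking the reporter, but you used virgins, and neither the counts nor the dissections suggest otherwise.

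Might the two chromosomes interact badly? An enhancer trap can disrupt a gene, but here it sits opposite an otherwise wild-type chromosome with an intergenic insertion, so a recessive defect should be covered. The flies are healthy and present in the expected proportion, which argues against meaningful toxicity. Recombination does not offer much of an escape either, since the balancer suppresses recovery of crossovers in the mothers and male flies ordinarily have none.

Finally, could the glow be autofluorescence from yolk or eggshell? The curly siblings would share that, and they are dark, while your positives show the expected pattern. Waiting a week should not lose the signal, because the follicle lineage keeps renewing and this driver is, as far as I know it, routinely used in adults.

None of those alternatives holds up, so I am very confident in your reading. The straight-winged flies are the expected third carrying both transgenes, and twelve females leave you four spare. Keep them under normal culture conditions and use them for next week's demonstration.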